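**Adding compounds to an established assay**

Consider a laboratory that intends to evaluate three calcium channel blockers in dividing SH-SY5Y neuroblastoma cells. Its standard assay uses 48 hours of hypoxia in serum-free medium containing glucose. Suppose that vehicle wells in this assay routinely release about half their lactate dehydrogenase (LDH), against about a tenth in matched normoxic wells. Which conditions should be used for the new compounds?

Use the established serum-free assay as it stands. A protection experiment needs substantial injury caused by oxygen deprivation, and the gap between these hypoxic and normoxic wells supplies it.

Medium becomes a concern when that gap is small or has yet to be measured. In SK-N-SH neuroblastoma cells supplied with glucose, taking serum away can prevent most hypoxic damage, which makes 10% serum the sensible starting point for a new neuroblastoma model. Experience varies from one laboratory to another, so the deciding evidence is a check on one's own cultures. Here the routine controls provide that check. The normoxic wells also lack serum, so starvation alone cannot account for the extra release.

Seed all wells equally, and run each blocker and its vehicle in both atmospheres. Subtract the appropriate cell-free blank, express release as a fraction of that condition's blank-corrected lysis maximum, and confirm the usual vehicle gap in every run. Then rank the blockers by how much they reduce it, keeping the medium serum-free.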